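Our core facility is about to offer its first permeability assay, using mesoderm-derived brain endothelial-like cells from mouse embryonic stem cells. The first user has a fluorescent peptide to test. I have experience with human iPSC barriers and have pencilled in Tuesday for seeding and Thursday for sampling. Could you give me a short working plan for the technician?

Reserve the following Tuesday or Wednesday for sampling. Unlike your human cultures, these cells are still leaky after two days, which would exaggerate the peptide's passage.

1. Coat inserts with collagen IV (80 µg/mL) and fibronectin (20 µg/mL). Laminin-511 yields only about half the resistance.
2. Plate 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. Supply half endothelial, half astrocyte-conditioned medium below, with bFGF, retinoic acid, 1.4 µM hydrocortisone and, at plating only, 10 µM Y-27632.
4. Arrange daily feeding with retinoic acid, including weekend cover.
5. Log blank-subtracted resistance multiplied by area. Friday's value will be low, but it should approach 350–400 Ω·cm² after a week.
6. Sample once readings flatten, within days 5–10, from inserts reaching 300 Ω·cm². Correct permeability for the cell-free filter.

That cutoff was set for antibodies, so include a non-transported peptide of matching size. The schedule is known from only one line, so record a full resistance curve before accepting bookings.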